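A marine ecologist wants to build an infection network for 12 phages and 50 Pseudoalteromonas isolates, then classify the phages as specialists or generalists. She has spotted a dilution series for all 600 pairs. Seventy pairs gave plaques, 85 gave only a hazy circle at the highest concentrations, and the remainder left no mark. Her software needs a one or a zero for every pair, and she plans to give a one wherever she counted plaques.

**1. Which of her zeros are most doubtful?**

The 85 hazy pairs are unresolved. Haze can reflect abortive infection or enzyme activity, but also productive infection that spreads too slowly for plaques to appear. Zeros could erase real links and make generalists look like specialists. Ones would probably add many false links.

**2. What should she measure before building the network?**

She should infect exponential cultures for each hazy pair at about 0.1 phage per cell and shake them for 24 hours at their usual temperature. She titrates cell-free starting and final samples on the propagation strain and calculates log10(final/starting titre). Controls are phage alone, isolate alone and phage with its propagation strain. A pair earns a one, labelled as broth evidence, if the rise exceeds titration error and any phage-alone change in two independent experiments run in duplicate.

**3. Could she apply a correction factor instead?**

No. Evidence on how often such pairs amplify is thin, and a factor cannot identify which links are real. Until tested, they remain missing values.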